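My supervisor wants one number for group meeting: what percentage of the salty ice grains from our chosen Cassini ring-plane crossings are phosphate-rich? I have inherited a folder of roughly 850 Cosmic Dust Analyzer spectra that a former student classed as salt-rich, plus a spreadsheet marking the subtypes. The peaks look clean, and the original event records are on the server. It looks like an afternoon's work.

Before dividing, I should ask how a spectrum got into this folder. Na⁺ helps define the class, yet it goes unrecorded whenever its own arrival starts the recording. Chlorides and carbonates would still be recognized by their clusters. Phosphates probably wouldn't. Clean peaks at high mass tell me nothing about that loss.

So the spreadsheet needs a trigger column from the event records. If a fraction f of the folder is impact-triggered and all k phosphate spectra sit there, luck has probability f^k. If there are exceptions, I need the binomial tail.

Should that be small, my number is impact-triggered phosphate spectra over impact-triggered salt-rich spectra, with exact binomial limits. Any subtype ratios get the same recount. With f near a third, the answer would roughly triple. I'll show the whole-folder percentage beside it as the cautious value.

The idea rests on very few grains, and I'd overshoot if phosphates trigger on impact more easily. I'll trim complete spectra through Na⁺ to see which lose their class, then hunt for phosphate among the ion-triggered rejects.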